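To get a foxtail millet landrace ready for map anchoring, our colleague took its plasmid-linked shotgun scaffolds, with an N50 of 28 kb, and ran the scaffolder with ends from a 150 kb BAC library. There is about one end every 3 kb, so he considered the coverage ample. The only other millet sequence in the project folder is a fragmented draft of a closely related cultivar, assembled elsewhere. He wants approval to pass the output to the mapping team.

This run should be redone with an intermediate linking stage. Each insert spans about five scaffolds, so the pairs connect distant pieces and miss adjacent ones. Neighbors can end up in interleaved chains, each recording the others' sequence as empty gaps. Dense ends do not reliably prevent the resulting inflation.

The cultivar draft can supply the missing links, since its breaks will mostly differ from ours. After checking collinearity against genetic maps, he should align the assemblies, setting the identity cutoff from their single-copy divergence, and chain good hits into unique anchors. He should join scaffolds that lie consecutively on one cultivar scaffold, with at least two pieces of support per join. Only order, orientation and rough spacing are transferred. Copying bases would erase the landrace's own variation.

The BAC pairs go in after that, followed by the maps. Experience with this approach across species is limited, so he should compare both versions' spans with a genome size estimated from the original scaffolds plus unassembled reads. A large excess points to interleaving.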